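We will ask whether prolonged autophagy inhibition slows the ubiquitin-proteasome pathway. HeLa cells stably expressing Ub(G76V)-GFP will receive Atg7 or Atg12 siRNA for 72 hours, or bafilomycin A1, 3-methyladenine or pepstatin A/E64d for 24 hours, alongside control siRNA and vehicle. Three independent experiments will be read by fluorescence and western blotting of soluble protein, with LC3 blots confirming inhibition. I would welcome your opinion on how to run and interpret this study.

The design is sound, and reporter accumulation across these treatments would support slowed ubiquitin-proteasome degradation. Could the reporter rise simply because autophagy normally clears it? Soluble Ub(G76V)-GFP is removed by proteasomes within roughly an hour, whereas basal autophagy takes only about one percent of cytoplasm hourly. Losing that route would barely change its level.

Include MG132 as a positive control, gate on live cells, and confirm slower turnover with a cycloheximide chase. Expect LC3-II to fall with the knockdowns and rise with bafilomycin or pepstatin A/E64d. Give most weight to agreement between Atg7 and Atg12, since the drugs are less specific and prolonged 3-methyladenine can inhibit autophagy inconsistently.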